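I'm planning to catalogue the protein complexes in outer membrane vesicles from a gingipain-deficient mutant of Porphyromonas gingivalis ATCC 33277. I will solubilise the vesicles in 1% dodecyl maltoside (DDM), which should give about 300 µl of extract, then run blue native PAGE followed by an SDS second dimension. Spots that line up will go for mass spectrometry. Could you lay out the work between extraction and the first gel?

Wash the extract once on an ultrafilter before it sees any dye. Loaded directly, these vesicle extracts smear and leave most proteins unresolved. Your assignments depend on aligned spots, so even an abundant complex could be missing from the catalogue. A single wash considerably improves resolution in your strain background.

The dilution, speed and dye amount below are starting values.

1. Keep the extract cold and reserve some for an untreated lane.
2. Add 1.8 ml of native sample buffer containing 0.5% DDM to 200 µl of extract.
3. Spin cold in a 100 kDa ultrafilter at about 3,000 × g until 200 µl remains.
4. Measure the protein again, and check the filtrate for any proteins you particularly want to follow.
5. Immediately before loading, add 0.5 µl of 5% Coomassie G-250 per 20 µl.
6. Run equal protein from the washed and untreated portions side by side, then take the resolved lane into the SDS dimension. Watch for subcomplexes, which could reflect dissociation.

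A second wash in 0.1% DDM also works, but has not been shown to be better, so leave it out.

Should both lanes smear, a glycerol gradient is the first thing to try, although it may not rescue a failed wash. You would need a larger preparation. Layer 3 ml of extract over 9 ml of equal 33%, 40%, 60% and 70% (w/v) glycerol steps containing detergent. Spin in an SW40 Ti rotor at 40,000 rpm and 8 °C for 46 hours 25 minutes. Collect 0.5 ml fractions, ultracentrifuge them to pellet large complexes, and load the resuspended pellets.

For this preparation, schedule one wash and cut your spots from the washed sample's gel.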